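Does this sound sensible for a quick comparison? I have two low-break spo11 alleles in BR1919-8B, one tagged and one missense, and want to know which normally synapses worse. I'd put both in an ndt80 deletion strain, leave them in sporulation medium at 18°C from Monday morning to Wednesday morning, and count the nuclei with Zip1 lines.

You could call a severe allele mild. That arrest gives some severe hypomorphs synaptonemal complex in nearly all prophase nuclei, although they normally form little. Other alleles, experience suggests, hardly benefit, so your gap could change or perhaps reverse.

Use NDT80 diploids, both at 18°C, and harvest at 30 hours, near peak synapsis. Stain for Red1 to match stages roughly, then score Zip1 in at least 100 Red1-positive nuclei per strain. Its ranking accuracy hasn't been tested against arrest, but it avoids the added synapsis, so compare your alleles this way.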